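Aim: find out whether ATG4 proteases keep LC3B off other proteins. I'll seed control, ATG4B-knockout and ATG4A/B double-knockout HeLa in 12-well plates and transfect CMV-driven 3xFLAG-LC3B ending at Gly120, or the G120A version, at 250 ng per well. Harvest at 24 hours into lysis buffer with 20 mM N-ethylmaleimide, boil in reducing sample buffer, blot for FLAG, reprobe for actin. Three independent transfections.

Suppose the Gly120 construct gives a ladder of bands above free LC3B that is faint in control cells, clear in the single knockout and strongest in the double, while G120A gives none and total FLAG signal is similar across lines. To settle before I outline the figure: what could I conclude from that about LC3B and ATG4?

Your LC3B is made with Gly120 already exposed, so it needs no ATG4 priming in any line. For hours it passes through ATG7 and ATG3 onto lipid and occasionally protein, where it stays until removed or degraded. At lysis, surviving ATG4 could strip it off and make the control falsely faint, but 20 mM fresh NEM should quickly disable these cysteine proteases. Boiling with reductant then releases thioester-bound LC3B, leaving stable linkages.

In the knockouts, it also meets less competition for ATG7 and ATG3, because much endogenous LC3 and GABARAP remains unprimed. That could speed attachment, although CMV-driven LC3B probably dominates the pool in every line, making competition an unlikely explanation for the whole gradient.

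You could conclude that primed LC3B forms stable, Gly120-dependent conjugates with other proteins, and that ATG4B limits their accumulation, with ATG4A contributing when ATG4B is absent. Similar total FLAG argues against an expression artefact. Removal by ATG4 is the likeliest mechanism, and you could show it directly by treating NEM-free, isolated conjugates with active versus C74S ATG4B. Frame the figure around overexpressed, pre-primed LC3B, since it doesn't measure endogenous conjugate levels.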